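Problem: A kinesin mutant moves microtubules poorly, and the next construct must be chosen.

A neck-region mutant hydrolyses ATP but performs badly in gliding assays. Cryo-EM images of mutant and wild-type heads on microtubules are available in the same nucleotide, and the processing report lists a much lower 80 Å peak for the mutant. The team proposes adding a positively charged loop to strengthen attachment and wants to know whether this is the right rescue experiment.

The 80 Å peak depends both on how many heads are bound and on how precisely they are positioned. It varies approximately as f² × exp(−4π²σ²/80²), f being occupancy and σ the root-mean-square axial displacement in ångströms. With 20 Å of displacement, about nine tenths of the signal disappears at unchanged occupancy. Referencing it to the 40 Å peak does not help. The proposed loop could therefore target a binding defect that does not exist.

Establish coverage before cloning:

1. Obtain matching images of motor-free microtubules and replicates saturated with wild type.

2. Check the mutant filaments for shaggy edges, a sign of loosely oriented heads. Tally the damaged ones and set them aside.

3. Build real-space sums of aligned segments, ignoring how decorated each looks. Inspect the outside of the wall against both controls.

4. Collapse each sum along the axis and normalize to the wall, using equivalent defocus and protofilament number. Integrate outer density, M, over a window broad enough for displaced heads. Find C = (M − M_bare)/(M_saturated − M_bare). Base the decision on this integral, since motion also suppresses peak height and periodic contrast.

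5. Compare summed mutant and control power spectra at 80 Å as a separate readout.

6. Set the boundary for full coverage from the variability of the saturated replicates, with intervals from bootstrapping micrographs.

7. If the readouts conflict or a low score is doubtful, co-sediment in the grid buffer and nucleotide, alongside a no-microtubule blank. Do this even in ADP, where some mutants remain bound.

If density is substantial despite the weak peak, the heads are attached but disordered. Investigate how they dock before trying to raise affinity, and expect a blurry reconstruction. If density and co-sedimentation are both low, strengthening attachment is a reasonable experiment.

Support for this approach is limited and qualitative. Verify C with your controls, and allow that very mobile heads may be invisible in the sums.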